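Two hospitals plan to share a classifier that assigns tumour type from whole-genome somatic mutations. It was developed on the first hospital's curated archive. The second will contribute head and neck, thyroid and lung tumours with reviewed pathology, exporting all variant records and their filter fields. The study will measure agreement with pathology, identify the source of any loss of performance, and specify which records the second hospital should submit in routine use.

**Primary analysis.** Agreement will be estimated from records passing every quality filter. Scoring the whole export alone would confuse the effect of failed calls with the effect of changing hospitals.

**Reason for the diagnostic analysis.** Unfiltered calls substantially reduce the accuracy of classifiers trained on curated mutations. Removing one context-specific artefact can close about four-fifths of that gap while all other failed calls remain. This amount is established for a single attention network and whole-genome pipeline, so we will measure recovery locally before describing any loss as diffuse.

**Procedure.**

1. The model, feature encoding and tumour set will stay constant throughout.
2. We will record accuracy for the whole export and for passing records. If there is no material gap, no removal tests will follow.
3. Substitutions will be grouped by type and context and ranked by their excess over the training archive. Thymine-to-guanine changes in guanine repeats, a known artefact, will be tabulated, but the ranking will determine the first candidate.
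4. We will delete the candidate's failed records from the whole export, keeping its passing records and all records of other classes, and then rescore.
5. The gain over the whole export will be divided by the gap from step 2. Intervals will come from resampling patients, with each patient's three predictions kept together.

**Interpretation.** A class that recovers most of the gap will be reported as dominant and permanently excluded where it fails the filters. We will make no claim about mechanism, which this comparison cannot reveal. If the first candidate does not qualify, further classes will be tested. If failures span many classes and no deletion helps, broad filtering will be the remedy. Low accuracy on passing records will lead to an examination of residual artefacts, mutation burden and cohort composition.

**Routine use.** Removing even a dominant artefact can leave about five percentage points unrecovered. The second hospital will therefore submit only fully filtered records.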